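Mitotic chromosomes in a worm embryo can lack the DNA-unwinding enzyme CMG even though it assembled there earlier. I read that enzyme which fails to activate can disappear, possibly because it is unstable, so late inspection wrongly suggests failed assembly. What I take from this is that "never happened" and "happened, then vanished" can look identical.

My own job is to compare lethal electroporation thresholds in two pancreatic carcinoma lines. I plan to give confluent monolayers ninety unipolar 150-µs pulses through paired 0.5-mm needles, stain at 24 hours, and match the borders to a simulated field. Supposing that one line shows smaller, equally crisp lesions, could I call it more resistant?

I too would be inferring an early event from what remains much later, and anything undone in the meantime would count as never having occurred. My dead zone corresponds to the assembled enzyme, and my next-day stain to the look at mitosis. The mechanism differs: lesions probably shrink through shedding of dead cells and repopulation. A line that closes gaps faster would have its border nearer the needle, and so a falsely high threshold. I couldn't distinguish resistance from recovery.

The worms tell me nothing about a second difficulty. At roughly 100 µs and above, lethal trains can cover a thin cathode with bubbles that redirect current unpredictably.

Reports are mixed, so I'll check both in my hands. I'll fit a 1.2-mm cathode, 2.2 mm centre to centre from the thin anode, watch for gas, update the simulation and measure at the anode. I'll stain at 2–4 hours, with other wells out to 24, and compare each line's largest lesion after resealing.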